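Different molecules can give one reading when only one property is measured. Certain enzymes lengthen chains by alternately adding a neutral sugar and a charged unit. On a charge-based column, these additions can cancel, so short products emerge with the starting material and are counted as unreacted. Separating them takes a different method, such as a dense gel.

**Exercise.**

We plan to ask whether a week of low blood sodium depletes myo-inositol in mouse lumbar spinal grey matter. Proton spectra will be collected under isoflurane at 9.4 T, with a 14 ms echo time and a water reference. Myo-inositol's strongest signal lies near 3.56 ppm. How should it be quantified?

**Solution.** The target is being located by a single coordinate, so any neighbour there will inflate it. Frequency corresponds to elution time, and glycine to the overlooked product. Peak area would overstate myo-inositol and could disguise its depletion. Unlike the chains, these molecules cannot be physically separated during the measurement, so we must use their different spectral patterns.

Glycine appears to dominate this peak in lumbar cord, which is also why a rise in autoimmune encephalomyelitis does not establish gliosis. Fit both metabolites from the outset with a sequence-matched basis, extending to 4.2 ppm to include myo-inositol's 4.06 ppm resonance. Accept Cramér-Rao uncertainty bounds up to about 15%. If most myo-inositol estimates fail, report its depletion as undetermined.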